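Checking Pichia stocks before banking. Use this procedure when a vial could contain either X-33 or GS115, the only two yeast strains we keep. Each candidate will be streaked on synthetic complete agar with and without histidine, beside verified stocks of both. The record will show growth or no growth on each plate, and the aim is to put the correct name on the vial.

The usual test scores growth on dropout agar as His+, and its weakness is that it says nothing reliable about speed. That matters for reference growth rates, because X-33 is slower in synthetic complete medium lacking histidine. Naming a vial takes only a yes or no, so the test is sound here.

1. Streak each candidate thinly on both agars. Heavy inocula carry over nutrients and can look like growth.

2. Streak the verified stocks on the same batches. They show whether the plates distinguish the strains.

3. Incubate until verified X-33 has formed clear colonies on the dropout agar. Verified GS115 should have formed none there.

4. Confirm that each candidate grows with histidine. A dead stock would otherwise be mistaken for an auxotroph.

5. Score the dropout plate for growth throughout the streak, regardless of colony size. X-33 manages without histidine, whereas GS115 cannot.

6. Label candidates that grow on both plates as X-33, and those that grow only with histidine as GS115. Bank them without running growth curves.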